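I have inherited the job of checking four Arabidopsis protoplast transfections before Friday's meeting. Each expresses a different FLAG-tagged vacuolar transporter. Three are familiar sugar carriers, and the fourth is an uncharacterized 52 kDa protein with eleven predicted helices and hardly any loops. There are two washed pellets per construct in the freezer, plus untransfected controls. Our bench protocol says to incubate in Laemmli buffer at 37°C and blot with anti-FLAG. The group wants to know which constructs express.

Eleven helices with hardly any loops means that the fourth protein is almost entirely hydrophobic. Our protocol avoids boiling, but even 37°C can make such a protein undetectable, probably through aggregation in SDS. I could get three good sugar carrier bands and a perfect loading control, then wrongly reject the fourth construct. The first blot therefore needs a room-temperature aliquot.

I will use one pellet per construct and save the other.

1. I will digest the washed pellets with DNase I before any SDS goes in, since unheated lysates stay viscous.
2. I will add an equal volume of room-temperature 2× Laemmli buffer, for a final 2% SDS and 5% β-mercaptoethanol.
3. Before anything is warmed, I will divide each lysate. Half stays on the bench and half goes to 37°C, both for about 45 minutes. If lanes run short, the bench half takes priority.
4. I will load equal amounts in adjacent lanes, include untransfected cells treated both ways, and take a long exposure as well as a short one.
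5. For each protein separately, I will keep the temperature that gives the clearest specific band.

A band near 40 kDa could be my intact protein, since membrane proteins can run about 20–25% small. If one appears at twice the expected mass, I will heat a separate aliquot to 80–85°C. Losing the upper band while keeping the monomer would support a dimer.

Should a whole lysate get warmed by mistake and show nothing, I will write "unconfirmed" and use the spare pellet, because cooling may not undo the damage. If room temperature also fails, I will turn to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks.

The evidence for losses at 37°C is thin, so I cannot assume that cooler will win. My paired lanes will tell me.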